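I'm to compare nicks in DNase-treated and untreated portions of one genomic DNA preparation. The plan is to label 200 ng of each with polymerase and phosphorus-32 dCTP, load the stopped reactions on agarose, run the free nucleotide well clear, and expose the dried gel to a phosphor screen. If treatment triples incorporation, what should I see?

Differences in extraction damage don't concern me, since both portions come from one tube. I do pause at reading a crude mixture by band position, because anything detectable that ends up there joins the count. On nonreducing leaf blots, a band that is probably Rubisco can pass for a complex of the antibody's target.

In nick labeling, the known impostors are fluorescent impurities from dye-dUTP stocks. They run with genomic DNA and flatten ratios unless a P30 column removes them. But that takes a dye stock to supply them and a fluorescence scan of the gel to see them. My reactions contain no dye-dUTP, and the screen records radiation.

I'll load as planned, keep the exposure in the linear range, and expect about threefold after ordinary background subtraction.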